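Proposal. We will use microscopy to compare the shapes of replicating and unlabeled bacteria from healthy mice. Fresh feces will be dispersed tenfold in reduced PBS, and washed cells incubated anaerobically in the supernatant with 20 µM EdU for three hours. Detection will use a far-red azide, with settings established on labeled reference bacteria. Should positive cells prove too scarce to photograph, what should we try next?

Review. Many readers will wonder whether the microscope is sensitive enough, but your reference bacteria provide for that. I would look instead at the assumption that a natural material, once diluted, still feeds the organisms in it. Cells can be alive and surrounded by apparent food, yet lack what they need to produce anything measurable. Erwinia bacteria mixed into yeast repel fly larvae on nutrient agar but fail to on plain agar, probably because yeast alone cannot restart their metabolism.

Your supernatant resembles that yeast, and new DNA is the product that would be missing. You could search slide after slide and wrongly decide that hardly any of these bacteria can replicate.

Change the medium, preferably before the first attempt. Diluted fecal supernatant yields essentially no EdU labeling in three hours. It probably cannot support replication, although the cause has not been established. Mix it 1:1 with autoclaved, reduced BHI containing hemin, which gives labeling comparable to pure broth, and keep your EdU dose and timing. Run a pure-broth tube and a no-EdU tube alongside. If only the pure broth gives positives, the medium remains the suspect. Finally, reword the aim, because your images will show cells able to replicate in this mixture, whether or not they were doing so in the mouse.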